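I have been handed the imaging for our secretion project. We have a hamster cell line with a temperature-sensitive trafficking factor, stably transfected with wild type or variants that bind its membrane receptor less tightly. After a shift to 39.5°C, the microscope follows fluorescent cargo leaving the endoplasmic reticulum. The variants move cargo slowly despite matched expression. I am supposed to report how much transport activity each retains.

What else is in these cells? The endogenous factor stops working at 39.5°C, but I have no evidence that it disappears. If it still sits on the receptor, transfected wild type could compete successfully while the weaker binders lose. My movies would then understate their activity, however carefully we matched expression.

I need the same constructs in cells depleted of the endogenous factor. I will use inducible knockdown against an untranslated region absent from the constructs, and verify loss with a blot that separates the two products. Then I will film depleted and undepleted cells at 39.5°C, normalizing to wild type in each. A sluggish variant with normal receptor binding would be a useful control, since it should score similarly in both.

If only weak binders speed up, I will add back the temperature-sensitive factor to test for competition. Slowness that survives depletion belongs to the variant. If the factor self-assembles, normal-looking variants need retesting too, as endogenous subunits could be covering for them.

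Published experience is inconsistent and may not transfer to these cells, so I will measure the difference for each variant.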